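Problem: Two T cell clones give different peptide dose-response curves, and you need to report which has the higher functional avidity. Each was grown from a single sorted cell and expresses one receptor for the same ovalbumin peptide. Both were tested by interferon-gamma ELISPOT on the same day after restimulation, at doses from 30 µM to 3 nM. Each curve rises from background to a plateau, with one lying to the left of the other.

Solution: Fit a sigmoid to each curve and compare the half-maximal concentrations (EC50s).

That comparison can mislead in polyclonal lines, where the majority of responding cells sets the midpoint and a sensitive minority shows only as a low-dose tail. Such lines call for titration to about 10 pM and comparison of the lowest positive doses. Here, however, each culture came from one cell and carries one receptor, so there is no second clone for the midpoint to overlook. Your doses also cover both curves from baseline to plateau, and need no extension.

Subtract the mean of the no-peptide wells, then fit spots = top × C^h/(C^h + EC50^h), where C is the peptide concentration and h is the slope. Give each clone its own top, and check that the fit follows the points. Repeat the titration on separate days, average the log EC50 differences, and convert the result to a fold difference with a confidence interval. The clone with the lower EC50 has the higher functional avidity.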